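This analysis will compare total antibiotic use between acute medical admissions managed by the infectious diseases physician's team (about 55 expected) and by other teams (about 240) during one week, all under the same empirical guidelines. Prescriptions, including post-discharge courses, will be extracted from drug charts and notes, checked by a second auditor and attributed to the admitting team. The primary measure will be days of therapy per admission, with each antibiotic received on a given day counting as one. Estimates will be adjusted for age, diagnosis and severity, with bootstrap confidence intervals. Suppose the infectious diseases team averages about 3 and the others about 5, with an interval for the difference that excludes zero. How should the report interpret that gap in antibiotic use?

Days of therapy counts each drug separately, so two antibiotics given for three days contribute six. Averaged over all admissions, it reflects how many patients are treated, for how long and with how many agents, which suits a comparison of total use. Including discharge courses prevents earlier discharge from looking like a saving.

The report will therefore state that the infectious diseases team used about two fewer days of therapy per admission, roughly 40% less, after adjustment for age, diagnosis and severity, and will give the interval. It will present this as an association observed during that week, reflecting any combination of fewer starts, shorter courses and less combination therapy.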